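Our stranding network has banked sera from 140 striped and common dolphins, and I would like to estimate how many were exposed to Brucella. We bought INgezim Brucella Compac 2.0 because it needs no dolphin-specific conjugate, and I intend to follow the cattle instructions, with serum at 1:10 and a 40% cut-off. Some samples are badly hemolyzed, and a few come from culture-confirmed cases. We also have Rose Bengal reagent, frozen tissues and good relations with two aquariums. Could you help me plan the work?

The change that matters most is to start at a final dilution of 1:20, keeping the 40% cut-off. Anything that hinders the kit's antibody counts as inhibition, and concentrated dolphin serum probably blocks it nonspecifically or through cross-reaction. Several percent of unexposed dolphins may read positive at 1:10, and about a quarter at 1:5, which would inflate your estimate. By 1:40, you risk losing true positives.

Verify the setting before you screen the bank.

1. Use your culture-confirmed cases as the positive panel.
2. Ask the aquariums for dozens of sera from dolphins with no wild contact, no compatible clinical history and previous negative serology. Stranded animals of unknown status cannot serve as negatives.
3. Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40. For 1:20, each well takes 5 µL serum and 95 µL diluent.
4. Calculate percent inhibition as 100 × (1 − sample optical density / negative control optical density), and plot both panels at every dilution.
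5. Among the dilutions with no false positives, take the one that detects the most confirmed cases. Check it on independent reference sera if you can borrow some.
6. Screen the bank at that dilution, and give confidence intervals for seroprevalence, sensitivity and specificity.

Do not let a negative Rose Bengal result overrule a positive ELISA. Rose Bengal can miss infected dolphins, and it may be unusable on your hemolyzed samples. Antibodies show exposure, so confirm infection by culture and PCR, starting with cerebrum and cerebrospinal fluid.

Describe the dilution as provisional in your report. Support for 1:20 is limited, especially for sensitivity, and choosing and assessing a dilution on the same sera flatters it. Weak or early responses may escape detection, and clean aquarium sera may behave differently from carcass sera. Repeat the titration if you change kits or add porpoises or seals.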